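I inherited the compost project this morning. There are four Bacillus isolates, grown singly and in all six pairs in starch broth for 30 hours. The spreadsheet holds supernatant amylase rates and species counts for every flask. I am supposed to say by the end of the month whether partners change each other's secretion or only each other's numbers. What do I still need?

I need more monocultures. Amylase can plateau with density, so an outcompeted isolate may contribute almost undiminished, and multiplying per-cell output by its count would have me reporting stimulation that never happened. I'll grow all four alone to final densities spanning their solo and paired counts, with starch and harvest time unchanged. For each, I'll compare a proportional fit with V(n) = un/(K + n), where u is the plateau and K the half-saturation density. Summing the better curves at the paired counts gives my growth-only expectation. I'll keep the plain monoculture sum beside it as a benchmark.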